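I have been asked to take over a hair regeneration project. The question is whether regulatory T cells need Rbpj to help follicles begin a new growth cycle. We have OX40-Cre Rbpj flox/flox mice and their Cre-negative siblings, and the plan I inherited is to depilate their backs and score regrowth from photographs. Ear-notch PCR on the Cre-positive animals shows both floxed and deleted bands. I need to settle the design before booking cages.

A quick sibling comparison could credit regulatory T cells with a defect that belongs to the follicle itself. OX40-Cre is active in healthy hair follicles and epidermis, so I must assume that these mice lose Rbpj in the very structure I am scoring.

That would also explain the PCR, since a notch contains recombined epidermis alongside unrecombined dermis and cartilage. This reading is an inference, so I will check sorted B cells and Cre-negative siblings before calling any deletion inherited. I will also measure deletion in sorted keratinocytes, because alleles differ in sensitivity.

Above all, I need hosts whose follicles lack Cre. I will irradiate congenically marked, Cre-negative mice and give them Cre-positive marrow carrying either floxed or wild-type Rbpj. Depilation will wait eight to twelve weeks, until chimerism is confirmed. Surviving host regulatory T cells could conceal a defect, so I favor Rag-deficient recipients. I will also put wild-type marrow into mutant and control hosts.

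If poor regrowth tracks the host, I will suspect the skin. If it tracks the donor, purified T cell transfer comes next.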